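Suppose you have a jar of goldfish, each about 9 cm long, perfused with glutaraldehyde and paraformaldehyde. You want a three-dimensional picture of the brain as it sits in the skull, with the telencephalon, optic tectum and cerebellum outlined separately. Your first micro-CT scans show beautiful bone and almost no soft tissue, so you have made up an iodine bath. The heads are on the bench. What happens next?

Next, you take out both lenses. Iodine accumulates in them until they filter the softer X-rays out of the beam. We call that beam hardening, and it can make the brain near the eyes look darker than it should. Your unstained images give you no warning. This has been seen only in preliminary work, and the size of the error is unknown, so always examine your own slices through the orbits.

Here is the operation. Keep the specimen wet and make a short cut at the edge of the cornea. Sever the ligament and the little muscle that hold the lens, then ease it out. Leave the eye cup where it is, because pulling on the eye means pulling on the optic nerve and brain.

Need you open the skull? In a fish this small, you do not. Give each head 50 mL of 1% iodine and 2% potassium iodide, weight per volume in water. Stir at room temperature and change it daily. Allow about four days, but scan a trial head each day to find out when your slowest region becomes clearly defined.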